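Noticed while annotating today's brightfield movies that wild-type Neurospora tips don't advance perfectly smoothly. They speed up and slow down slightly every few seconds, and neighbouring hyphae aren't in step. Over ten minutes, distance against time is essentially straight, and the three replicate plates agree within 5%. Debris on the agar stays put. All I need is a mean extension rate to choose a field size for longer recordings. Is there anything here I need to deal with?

No, this sounds like normal growth. Small fluctuations in tip speed are well documented in Neurospora, and pixel-level annotation error can add to them. Stationary debris and unsynchronised neighbours argue against drift or a shared disturbance, and your plates agree well.

Take the slope of distance against time for each hypha, average within plates, then average the three plates. Multiply by the planned recording time and add about 30% for faster hyphae. Start with the tips near one edge, growing along the field's long axis. If that distance won't fit, drop the magnification or tile two or three fields.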